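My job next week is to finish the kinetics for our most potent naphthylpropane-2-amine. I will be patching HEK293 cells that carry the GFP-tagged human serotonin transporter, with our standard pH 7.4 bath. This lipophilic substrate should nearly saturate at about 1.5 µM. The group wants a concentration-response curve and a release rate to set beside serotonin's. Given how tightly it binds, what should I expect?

I should expect a slow washout, and I should distrust it. Rebinding stretches the decay in buffer, and tight binding doesn't show that release is responsible.

At pH 7.4 I may also get small currents, a bell-shaped curve and a rebound. Neutral amine probably gets inside and later leaks out, though it might linger in membrane or tubing instead. Labs get different results, so I'll first try 1.5 and 15 µM, ending in buffer and then in blocker, with equivalent serotonin controls.

Given a downturn or rebound, I'll try pH 5.5 outside, with 10 mM MES replacing HEPES and the pipette still at 7.2. I'll keep that if it helps and serotonin's response holds up, remembering that Km can roughly double.

The decisive recording needs high internal potassium and a jump straight into 100 µM cocaine at pH 5.5 within 100 ms. I expect single-exponential decay to match identically treated serotonin after 1.5 µM, though it may lag after 15 µM. If it matches, I'll report only a lower limit on the inward-facing off-rate, with my ionic conditions.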